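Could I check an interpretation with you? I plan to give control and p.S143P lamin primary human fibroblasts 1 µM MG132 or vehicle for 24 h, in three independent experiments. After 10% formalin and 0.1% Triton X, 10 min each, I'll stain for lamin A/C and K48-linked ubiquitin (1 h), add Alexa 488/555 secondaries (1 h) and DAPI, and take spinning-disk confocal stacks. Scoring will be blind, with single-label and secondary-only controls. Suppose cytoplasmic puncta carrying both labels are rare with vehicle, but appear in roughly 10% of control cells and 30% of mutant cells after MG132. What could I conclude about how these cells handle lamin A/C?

Puncta that are rare with vehicle and appear with MG132 suggest material that builds up when proteasomes can't keep pace, and K48-linked chains fit that. Your staining controls cover bleed-through and nonspecific secondary binding, and blind scoring protects the comparison.

Could the lamin simply have spilled from damaged nuclei? Preparation is an unlikely source, since you fix before permeabilising and the vehicle-treated mutant cells get identical handling. Damage during treatment would have to produce ubiquitin-rich lamin fragments in nearly a third of the mutant cells. Nuclear breakup on that scale should be evident in your stacks as disrupted lamin rims, condensed chromatin or DAPI-positive fragments. A brief rupture would mainly release soluble protein, which wouldn't by itself explain its concentration with K48 chains. So leakage is a poor explanation for double-labelled puncta beside intact nuclei.

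If the difference holds across the three experiments, you can conclude that proteasome inhibition makes lamin A/C accumulate in cytoplasmic, K48-ubiquitin-positive deposits, about three times as often in these mutant cells. Colocalisation places the two in the same deposit without establishing that the chains are attached to lamin. The result supports a role for the ubiquitin–proteasome system in clearing lamin A/C, with the p.S143P cells more prone to accumulate it when that route is blocked.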